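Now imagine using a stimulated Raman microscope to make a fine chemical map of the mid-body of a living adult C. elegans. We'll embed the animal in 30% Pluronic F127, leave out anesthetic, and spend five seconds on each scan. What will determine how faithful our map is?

The instrument builds its picture point by point, and meanwhile our worm crawls roughly 100 microns through the set gel, warping the map. With 40 micron spacers, it still manages about 25. So press the coverslip onto 30 micron beads before the gel sets. Now the mid-body and tail move one or two microns per scan, although the nose keeps going. Different labs see different results, so take a quick time-lapse with and without flattening, and weigh that movement against your smallest feature. Then scan the flattened animal, and keep the session short.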